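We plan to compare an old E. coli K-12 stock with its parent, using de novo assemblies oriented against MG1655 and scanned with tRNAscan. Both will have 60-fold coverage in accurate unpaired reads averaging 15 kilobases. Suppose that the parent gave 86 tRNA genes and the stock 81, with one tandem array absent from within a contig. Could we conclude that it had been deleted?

You would be reading absence from a reconstructed sequence, and reconstruction can consistently omit things that it handles poorly. An absent tRNA array is a familiar example. With unpaired 400-base reads, reference-ordered K-12 drafts show only about 46 of 86 tRNA genes at even generous coverage, because whole arrays and most tRNAs in rRNA operons drop out.

But that happens when reads cannot reach across a repeat. Yours are 15 kilobases long, enough to cover any tRNA array or a roughly five-kilobase rRNA operon with unique sequence on both sides. Under those conditions essentially the full count is expected, and continuous sequence joining the array's two flanks means what it appears to mean.

So yes. Align the two assemblies as usual, note the endpoints, and report the five-gene deletion.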